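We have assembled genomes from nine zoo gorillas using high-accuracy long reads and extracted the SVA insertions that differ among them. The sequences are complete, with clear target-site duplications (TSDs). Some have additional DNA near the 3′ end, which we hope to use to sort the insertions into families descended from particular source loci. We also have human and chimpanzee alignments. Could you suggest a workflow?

Such extra DNA arises when an SVA transcript extends past the element's tail and is copied into a new site. The first flanking bases it meets are the parent's downstream TSD, so a transduction may contain that alone and be as short as about 9 bp. A parent can also spread the same segment to several places. A 30 bp cutoff or a unique-mapping requirement would therefore remove members of the very families you want.

Begin by aligning each insertion to its subfamily consensus. Retain everything between the element and its downstream TSD that is neither SVA nor poly(A), ignoring isolated tail substitutions. Leave repeats unmasked, and do not insist on an internal tail or another polyadenylation signal.

Next, map longer segments to gorilla and review all strong hits. Treat those with a trailing poly(A), or bracketed together with an SVA by one TSD pair, as probable relatives. The origin lacks these marks. Human origins are usually present in chimpanzee, and your alignments offer a similar supporting check. Place composite segments piece by piece, counting each insertion once.

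Then search upstream of each origin for an SVA, in the reference and all nine animals. Its TSD should appear within the carried segment. Keep a clear origin even if no source turns up.

For segments too short to map, select possible parents by subfamily and shared variants, and align the full insertion against each parent and its flanks. Accept extra bases that reproduce what directly follows the parent's tail, beginning with its TSD rather than the offspring's. Mark the others unresolved.

Chance exact matches number roughly N/4^k for k bases and N candidates, and more for A-rich sequence. This approach comes from human SVAs and has no measured false-positive rate, so use unrelated gorilla SVA flanks to learn which lengths you can trust.

Finally, group insertions by shared segment, verify that their origins agree, and present rates and families with and without the short calls.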